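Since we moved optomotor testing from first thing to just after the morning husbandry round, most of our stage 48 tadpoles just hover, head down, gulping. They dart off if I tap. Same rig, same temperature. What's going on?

They're almost certainly eating, assuming the round includes food. Hovering head down and gulping is normal filter feeding, and well-fed tadpoles often swim too little to score. The brisk escape shows they can swim well.

Go back to testing first thing, or label the test tanks so they're fed afterwards, aiming for about 24 hours without food. Transfer animals through a rinse into clean medium when the fast starts, since suspended food keeps them filtering, and allow five minutes to settle in the test dish. To confirm, fast half a tank's animals from today, feed the rest as usual, and test both at the later time tomorrow.

If the unfed ones also stall, suspect the water change or handling, and postpone the whole round for those tanks. Check ammonia and aeration if the gulping means repeated trips to the surface.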